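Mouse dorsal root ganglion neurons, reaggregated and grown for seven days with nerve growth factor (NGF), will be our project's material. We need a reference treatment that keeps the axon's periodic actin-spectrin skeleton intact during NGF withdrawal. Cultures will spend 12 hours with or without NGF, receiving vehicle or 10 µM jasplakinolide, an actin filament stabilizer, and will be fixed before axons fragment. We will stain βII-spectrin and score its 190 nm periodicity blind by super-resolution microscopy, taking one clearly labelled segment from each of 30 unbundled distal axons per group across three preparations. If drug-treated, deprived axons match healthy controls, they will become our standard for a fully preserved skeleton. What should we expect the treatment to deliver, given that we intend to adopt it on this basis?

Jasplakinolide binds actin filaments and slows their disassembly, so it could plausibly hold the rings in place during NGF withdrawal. At 10 µM it can also aggregate actin, so might it protect some regions while damaging others? Our claim concerns the whole skeleton, whereas we inspect one well-stained segment per axon. An axon interrupted by bare stretches could pass that test perfectly, with or without NGF.

Nothing in the design tells us whether the drug actually creates such stretches. The answer is empirical, and rests on a narrow base of evidence. Sensory axons given this dose tend to retain the 190 nm pattern over most of their length but lose spectrin in places, for reasons not yet understood. Deprived axons without the drug typically stay covered at 12 hours, although their spectrin becomes disordered.

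Our forecast is therefore a matching periodicity score with reduced coverage caused by the treatment itself. We should make adoption depend also on the share of axon length containing spectrin, measured along axons selected solely by tubulin staining. Comparing drug with vehicle in the presence of NGF will size the drug's own effect. Gaps are likely, although their extent remains uncertain.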